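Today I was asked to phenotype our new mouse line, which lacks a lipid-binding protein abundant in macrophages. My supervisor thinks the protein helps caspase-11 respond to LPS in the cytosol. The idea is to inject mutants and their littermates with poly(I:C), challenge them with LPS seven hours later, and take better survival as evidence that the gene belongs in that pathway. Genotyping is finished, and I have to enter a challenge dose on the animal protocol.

A mutation that merely weakens TLR4 signaling could also protect, since primed mice may still need TLR4 to die. I'll therefore titrate around 25 mg/kg in PBS, watch past 48 hours, and pick the smallest dose at which primed *Tlr4*−/− controls consistently reach humane endpoints while *Casp11*−/− controls retain an edge. That starting number reflects just one colony. Probably only one *Casp11*−/− mouse in four will survive, and I must accept that. A gentler challenge sparing most of them could put our gene in the wrong pathway.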